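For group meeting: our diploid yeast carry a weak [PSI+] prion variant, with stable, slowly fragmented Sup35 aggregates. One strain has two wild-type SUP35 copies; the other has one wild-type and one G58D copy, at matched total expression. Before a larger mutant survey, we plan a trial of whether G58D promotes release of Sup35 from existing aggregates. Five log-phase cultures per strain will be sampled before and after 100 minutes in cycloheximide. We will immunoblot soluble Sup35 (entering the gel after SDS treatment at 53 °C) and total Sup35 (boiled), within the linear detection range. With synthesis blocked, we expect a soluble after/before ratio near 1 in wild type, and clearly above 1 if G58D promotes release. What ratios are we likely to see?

Your ratio depends on everything that enters and leaves the soluble pool during those 100 minutes. Matched expression and linear detection take care of the obvious blotting concerns, and the boiled sample will reveal any appreciable degradation. Cycloheximide stops new Sup35 from arriving and largely stops growth. However, it does not stop existing soluble Sup35 from joining aggregates, which needs no translation.

Could that be negligible in a weak variant? Slow fragmentation means fewer fibre ends and a larger soluble pool, but the aggregates must still double their mass every generation to persist. Suppose, for illustration, that 30% of Sup35 is soluble and the doubling time is 100 minutes. Net incorporation then runs at about 0.7% of the aggregated mass per minute, or 1.6% of the soluble pool. If that rate constant held after the block, only about a fifth of the soluble protein would remain at your second sample. Incorporation may slow, or release may set a floor, but there is no reason to expect the pool to stay constant.

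In the G58D strain, any release competes with this same drain. Substantial release could therefore give a ratio of 1 or less, which your current criterion would call negative. Conversely, G58D could raise the ratio relative to wild type just by slowing incorporation. Only a rise above 1, with total Sup35 steady, would demonstrate net release by itself.

So I expect wild type to fall clearly below 1, plausibly below 0.5. If G58D promotes release, its ratio should be higher, but need not exceed 1. Run the trial with the measured wild-type ratio as your reference, and report the soluble fraction of total at both times. Treat a smaller decline in G58D as either more release or slower incorporation, and reserve the claim of net release for an actual increase.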